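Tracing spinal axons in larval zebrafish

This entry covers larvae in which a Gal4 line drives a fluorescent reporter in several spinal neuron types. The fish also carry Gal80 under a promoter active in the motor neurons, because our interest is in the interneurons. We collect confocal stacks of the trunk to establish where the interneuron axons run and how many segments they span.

Most people would start by tracing every bright fiber as an interneuron. However, Gal80 may leave a whole group labeled even where its promoter should be active. This happens in flies, and how often it happens in our fish must be checked by staining.

1. List every type labeled by Gal4 alone, and delete a type only after seeing its counterstained cells without reporter. This matters most, because a prematurely deleted type has its fibers credited to the target.
2. Identify labeled somata in each larva by position and markers, since repression may vary.
3. Trace persisting motor neurons and other unwanted types first, using their known anatomy. An invisible exiting axon does not exclude a motor neuron, because faint fibers can be missed.
4. Give the remaining branches provisionally to the target interneurons. Leave shared bundles and overlaps with poorly described cells unassigned, because exclusion cannot resolve them.
5. Verify axon endpoints with an independent, narrower line, itself checked for extra cells, since one borrowed fiber can inflate the segment count.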